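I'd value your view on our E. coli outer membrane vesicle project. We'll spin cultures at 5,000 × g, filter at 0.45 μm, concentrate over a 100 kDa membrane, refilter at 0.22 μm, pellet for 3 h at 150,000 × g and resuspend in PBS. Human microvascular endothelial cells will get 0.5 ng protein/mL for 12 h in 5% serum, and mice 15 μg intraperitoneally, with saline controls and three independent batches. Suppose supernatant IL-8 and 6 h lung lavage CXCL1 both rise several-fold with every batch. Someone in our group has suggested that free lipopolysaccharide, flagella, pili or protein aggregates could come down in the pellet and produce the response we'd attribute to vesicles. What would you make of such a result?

Let's draw what reaches the pellet. The spin and filters remove cells, while the 100 kDa membrane and ultracentrifugation discard most small soluble material. Vesicles come down, and so can flagellar fragments, pili and large aggregates. Your colleague is right that these can be present, and three batches would reproduce them faithfully. What we need to ask is whether they could carry most of the activity.

We'll take the proteins first. The cells receive only 0.5 ng/mL in total, so a contaminant making up a tenth of that is at 50 pg/mL. Pili and generic aggregates are implausible stimuli at that level. Flagellin is potent, but its TLR5-binding site is buried in intact filaments, so we would need heavy contamination and substantial release of monomer. That is worth checking in a very motile strain, but it is an unlikely main driver.

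Now we add lipopolysaccharide. Vesicles are built from it, in amounts roughly comparable to their protein. That puts us around the ng/mL range on the cells, with serum supplying soluble CD14 and LPS-binding protein, and at many micrograms in the mouse. The vesicles' own load can therefore plausibly account for both responses. For free LPS to dominate, it would have to rival that load, yet sedimentable LPS shed by growing E. coli is largely membrane material already, and we have used no detergent or chelator to strip more off.

So we would read this as a real vesicle-induced response, with endothelial IL-8 release and lung CXCL1 induction, probably driven largely by vesicle-borne LPS through TLR4. It wouldn't show that vesicles outperform purified LPS, or that they reach the lung themselves. Electron microscopy and a density gradient on one batch would firm up the attribution, and we should expect the activity to float with the vesicles.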